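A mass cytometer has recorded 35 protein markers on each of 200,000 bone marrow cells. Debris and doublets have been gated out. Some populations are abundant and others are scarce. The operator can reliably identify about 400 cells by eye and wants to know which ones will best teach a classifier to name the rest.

Each population produces a cloud of marker intensities. Between clouds, predicted probabilities p split across types, raising the entropy H = −Σ p log₂ p.

Random sampling covers the clouds broadly and puts a quarter of its labels in the top entropy quartile. A narrow band at the 75th percentile loses both that breadth and the extreme tail. This plausibly explains why such bands underperform random sampling, although the mechanism is untested.

Gating has already addressed artifacts, so identify the ten highest-entropy cells, retrain, and continue to 400, discarding any leftover doublets as you meet them.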